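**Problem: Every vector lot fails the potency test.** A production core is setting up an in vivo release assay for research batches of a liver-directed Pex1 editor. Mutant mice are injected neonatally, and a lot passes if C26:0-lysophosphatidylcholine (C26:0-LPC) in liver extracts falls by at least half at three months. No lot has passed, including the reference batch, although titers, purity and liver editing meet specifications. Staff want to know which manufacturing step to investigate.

Replace the C26:0-LPC criterion with total hepatic C26:0 and C27 bile acid intermediates before changing production. A fully active lot can leave this LPC essentially untouched for months, in liver and plasma alike, so the present test can reject good material.

The specification treats one lipid as a proxy for every lipid carrying the same chain. Most hepatic C26:0 resides in other molecules, and their combined excess largely clears after correction. The small LPC fraction depends on its own routes of formation and disposal, possibly including supply from outside the liver. Why it persists remains unresolved.

Retest retained livers alongside age-matched untreated and wild-type samples. Confirm that each replacement marker separates those controls, then score every lot as (untreated − treated)/(untreated − wild type), with a confidence interval. Set acceptance limits from the reference batch once histology and ABCD3 confirm its activity. Investigate manufacturing when a lot falls short on these responsive measures.

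The evidence comes from a single mouse model, so validate the panel in your colony and continue recording LPC for information.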